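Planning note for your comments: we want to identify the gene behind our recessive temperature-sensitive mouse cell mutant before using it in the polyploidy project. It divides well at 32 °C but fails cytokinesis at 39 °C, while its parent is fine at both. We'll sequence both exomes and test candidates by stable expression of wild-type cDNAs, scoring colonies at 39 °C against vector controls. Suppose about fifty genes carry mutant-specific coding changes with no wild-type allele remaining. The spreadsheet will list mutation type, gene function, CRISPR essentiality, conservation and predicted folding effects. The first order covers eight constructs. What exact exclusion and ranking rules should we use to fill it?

The tempting filter is a conserved, destabilizing missense change in an essential gene, since that is the classic temperature-sensitive allele. But your observations show only that cytokinesis is temperature sensitive. A protein could be absent at both temperatures, with its partners or paralogues coping at 32 °C and failing at 39 °C. That would also be recessive and rescued by cDNA, and the gene might look dispensable in CRISPR screens at 37 °C.

So how much does each column narrow things down? Roughly a tenth of genes are essential in culture, giving about five of your fifty by chance. Most coding changes will be missense, and perhaps a dozen or more will look damaging. By contrast, only a couple of hundred genes out of twenty thousand are closely involved in cytokinesis, so you expect at most about one chance match. Truncations will probably number only a handful. Function therefore discriminates best, and keeping apparent nulls costs little. I cannot tell whether your allele is a null, but I am confident that the evidence does not justify discarding one.

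I would exclude only unreliable calls, variants also present in the parent, and genes expressed in neither line. Low expression in the mutant alone must not disqualify a gene, because nonsense-mediated decay could cause it. Exclude nothing for mutation type, nonessentiality or a benign folding prediction.

Fill the order first with genes having a direct cytokinesis role, whether the change is missense, nonsense, frameshift or splice-disrupting. Next take genes involved in actin, myosin, Rho signalling, microtubules or membrane trafficking, and then all the others. Within each tier, rank clear loss-of-function changes equally with damaging missense changes at conserved residues, and put milder substitutions below them. Break ties by how much of a conserved domain is lost or disrupted, using essentiality last. Order the top eight, including any truncated, nonessential cytokinesis gene among the first.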